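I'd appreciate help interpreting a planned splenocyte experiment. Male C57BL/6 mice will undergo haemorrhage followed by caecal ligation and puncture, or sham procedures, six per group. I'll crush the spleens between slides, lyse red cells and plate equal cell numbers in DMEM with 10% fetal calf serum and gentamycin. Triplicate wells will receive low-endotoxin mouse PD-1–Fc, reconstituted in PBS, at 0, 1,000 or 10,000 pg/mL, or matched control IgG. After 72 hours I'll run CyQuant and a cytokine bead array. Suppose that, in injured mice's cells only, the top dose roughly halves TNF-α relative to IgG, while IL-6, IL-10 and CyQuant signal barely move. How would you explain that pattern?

The natural reading is that PD-1–Fc selectively reduces TNF-α output from splenocytes conditioned by haemorrhage and sepsis. Injury raises PD-1 and PD-L1 expression, particularly on myeloid cells, which could explain why sham cells do not respond. The fusion protein could either signal through the ligands it binds or interrupt their contact with cellular PD-1, and this experiment does not distinguish those routes. The matched IgG and low-endotoxin preparation make Fc effects or contamination unlikely explanations.

You might wonder whether the top dose simply drives already stressed cells into apoptosis. CyQuant measures DNA, and recently dead cells can still contribute, so a steady signal alone would not exclude some death. But killing enough cells to halve TNF-α should also disturb IL-6 and IL-10, which come from overlapping populations, especially monocytes and macrophages. Both are steady. Death late in culture would also do little to remove TNF-α already secreted. Apoptosis would have to eliminate, early on, cells that supply half the TNF-α but little of the other cytokines or the DNA, and nothing here points to that at only 10 ng/mL.

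Average the triplicates so that each mouse counts once, and test the injury-by-treatment interaction with six mice per group. Provided the difference is consistent across animals, the straightforward interpretation holds: PD-1–Fc dampens TNF-α production in an injury-dependent way, with no appreciable change in overall cell number.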